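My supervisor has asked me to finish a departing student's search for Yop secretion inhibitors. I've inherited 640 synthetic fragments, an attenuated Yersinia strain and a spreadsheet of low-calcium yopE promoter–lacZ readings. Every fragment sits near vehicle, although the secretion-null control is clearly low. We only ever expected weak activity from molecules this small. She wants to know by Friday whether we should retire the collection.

I can't call these inactive yet. LacZ drops through feedback that apparently needs secretion cut by around 70%, so a fragment cutting it by 40% could read normally. Rescoring the spreadsheet or running qPCR probably won't reveal it.

I'll retest all 640 for YopM–β-lactamase export, adding nitrocefin to supernatants and calculating 1 − (fragment − null)/(vehicle − null) from density-adjusted absorbances. Repeatable inhibition near 30% or above earns toxicity checks, an enzyme-interference check and a gel. That feedback threshold is poorly established, so I'll also titrate a partial inhibitor, comparing lacZ with gels.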